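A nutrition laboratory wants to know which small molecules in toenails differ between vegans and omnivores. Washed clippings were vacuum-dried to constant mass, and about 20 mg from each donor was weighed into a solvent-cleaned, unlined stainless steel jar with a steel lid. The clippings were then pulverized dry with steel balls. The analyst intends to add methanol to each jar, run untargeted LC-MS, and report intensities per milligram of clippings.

A feature's intensity arises from the amount of a compound reaching the extract and from how well it ionizes. At fixed volumes, we can write approximately I = k × s × (c × m + b). Here k is the response factor, s is the fraction of signal surviving ion suppression, c is the amount extracted per milligram of nail, m is the mass exposed to solvent, and b is the background amount.

When steel balls scratch a plastic tube, organic solvent added to it extracts contaminants, raising b and potentially lowering s. Blanks reveal b, but filtering against them cannot restore s. In that case, one moves the dry powder to a clean tube and weighs it to establish the new m.

These clippings were milled in unlined steel, so there is no scratched plastic wall to affect either term. All the powder also remains in the jar, making m the starting mass. Where background is small, I/m ≈ k × s × c, which is the quantity the analyst wants to compare. The plan therefore stands.

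1. Add 1 mL of methanol to each jar, close it, and sonicate in an ice bath for one hour. Treat jars milled without nail identically as blanks.
2. Decant the suspension, centrifuge until clear, and collect a fixed volume of supernatant.
3. Evaporate under vacuum at room temperature, redissolve in 100 µL of 1:1 acetonitrile and water, and place in a glass insert.
4. Use a pooled extract to choose the injection volume giving the most features with little saturation, then run the samples.
5. Discard features below three times their blank intensity, since solvents and handling still contribute to b.
6. Divide the remaining intensities by the starting dry mass, and compare the diet groups.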